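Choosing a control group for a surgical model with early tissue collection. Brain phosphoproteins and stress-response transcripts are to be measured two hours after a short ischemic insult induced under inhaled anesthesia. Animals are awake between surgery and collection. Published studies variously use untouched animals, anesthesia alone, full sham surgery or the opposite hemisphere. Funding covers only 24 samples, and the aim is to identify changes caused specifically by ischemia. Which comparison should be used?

Use full sham surgery, with 12 sham and 12 ischemic animals and one sample from the same region and side of each. At two hours, anesthesia, incision, pain and waking all still affect phosphorylation and stress transcripts, and only the sham shares these with the ischemic group.

Untouched and anesthesia-only animals would leave surgical effects mixed in with ischemia. They are worth including when the procedure's own effects are part of the question, but three groups of eight would weaken your main comparison. The opposite hemisphere is attractive because it is paired, but it responds to a focal insult through neural connections and systemic changes, and is itself ischemic in a global model. It is best as a secondary comparison for lateralized effects, so freeze it for later.

Make the sham identical up to the occlusion, including vessel exposure, analgesia, fluids and temperature control. Match anesthesia duration deliberately, since shams tend to finish sooner, and time collection from the equivalent moment. Randomize in blocks containing both groups, balanced for sex and time of day, and keep that balance through extraction and assay batches. Confirm ischemia by a preset criterion, such as the Doppler flow drop, before committing a sample, because histology is unreliable this early.

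Continue warming until collection, with cages half over a 37°C mat. Thermoregulation can stay impaired after isoflurane, so rats in unwarmed cages can cool within an hour of waking, and cooling itself alters phosphorylation. Shams and ischemic animals may not cool equally, so check both through recovery in a few pilot animals.

Collection can create differences as large as the ones you are looking for. Phosphorylation changes within seconds to minutes of death, so use one rapid euthanasia method, keep the time to freezing short and constant, and record it. Keep waiting animals undisturbed in another room. Focused microwave fixation is better for very labile sites if you have access, but check RNA quality first. Otherwise, snap-freeze, pulverize the tissue cold, and split the powder between RNA extraction and protein lysis with phosphatase and protease inhibitors. Measure total protein alongside each phosphoprotein.

If the budget counts RNA and protein assays separately, run six animals per group with both measurements, accepting that you will mainly detect large changes.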